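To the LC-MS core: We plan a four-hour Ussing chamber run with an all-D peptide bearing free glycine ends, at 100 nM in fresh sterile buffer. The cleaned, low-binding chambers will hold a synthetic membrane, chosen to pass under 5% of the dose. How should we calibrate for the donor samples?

Reply: Calling a molecule resistant can hide a slow reaction that adds up over hours. On intestinal mucosa, peptidases can trim achiral terminal glycines from an all-D peptide, leaving it only about twice the L form's half-life and changing its main fragment. Reports are mixed, so anyone using tissue should check that rate.

That loss requires enzymes, however, and neither your membrane nor your fresh buffer supplies any. With so little crossing, the donor concentration should stay near the dose. Use an ordinary curve from 50 to 125 nM, prepared in the same buffer and diluted like the samples, and measure the parent at your usual times.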